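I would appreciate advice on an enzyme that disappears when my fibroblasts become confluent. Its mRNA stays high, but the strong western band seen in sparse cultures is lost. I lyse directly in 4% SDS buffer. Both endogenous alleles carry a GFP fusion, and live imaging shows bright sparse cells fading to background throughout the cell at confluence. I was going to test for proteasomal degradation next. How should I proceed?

Treat confluent cultures with a proteasome inhibitor alongside a vehicle control, and look for the enzyme's return. A missing band would first call for testing 300 mM NaCl in the lysis buffer if poor extraction could explain it. Your signal also vanishes in living cells, where nothing has been extracted, so keep your usual buffer. Include MYC to verify inhibition, and harvest before toxicity appears. Accumulation would support proteasomal turnover, which you can follow up with a cycloheximide chase as cultures approach confluence, while the band is still measurable.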